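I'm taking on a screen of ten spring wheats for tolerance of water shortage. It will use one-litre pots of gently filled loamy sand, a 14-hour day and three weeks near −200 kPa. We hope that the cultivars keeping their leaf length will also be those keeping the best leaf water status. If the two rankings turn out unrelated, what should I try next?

I'd be tempted to measure more water traits, but my treatment acts on the whole root environment. When an intervention has a side effect, the outcome can follow that, and no amount of detail about the intended pathway will explain it. Drying also makes soil tougher to push through. I might dismiss a real difference in response to toughness as noise, or select the wrong parents.

Gentle filling still allows loamy sand to harden from around 0.3 to 1 MPa at this potential, and wheat leaves and tillers are restricted at 0.75 MPa even with abundant water. The screen may be ranking mainly that sensitivity.

My next trial would put all ten in sand columns standing in nutrient solution, with 17 kg on a 14 cm disc, and foam dummies for controls. If stressed-to-control leaf lengths reproduce the pot ranking, impedance is the probable cause.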